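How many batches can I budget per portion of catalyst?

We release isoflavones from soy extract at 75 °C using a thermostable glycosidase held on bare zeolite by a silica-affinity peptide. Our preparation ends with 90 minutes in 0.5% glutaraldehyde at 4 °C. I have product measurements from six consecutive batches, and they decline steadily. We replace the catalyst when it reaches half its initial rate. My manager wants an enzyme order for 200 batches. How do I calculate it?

Remake the catalyst with 10% glutaraldehyde, verify that the enzyme stays attached, and base the order on a new reuse curve. Your present decline may include enzyme leaving with the product. Bare zeolite supplies no amines, so the reversible tag is secured only when neighbouring proteins become joined together. At 0.5%, a brief cold step can leave about half the enzyme open to elution.

First, bind fresh enzyme at about 20 µg per 5 mg of zeolite and wash in 50 mM phosphate, pH 6. Reserve some without crosslinker.

Next, give each 5 mg portion 100 µL of 10% reagent. The stock volume is 100 × 10 ÷ 25 = 40 µL of 25% glutaraldehyde, with buffer supplying the other 60 µL. Tumble for 1.5 hours at 4 °C and rinse in three 500 µL changes of buffer.

Then test the new, old and uncrosslinked materials with three room-temperature rounds of 1 M betaine, pH 6, lasting five minutes each. Plain buffer would let all three pass. The uncrosslinked sample should release enzyme. Assay what went in, what eluted and what remained. Eluted activity calls for further crosslinking, while a deficit in the total points to inactivation or poor substrate access.

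Now cycle all three with soy extract at your real temperature and batch duration. Count the batches, n, completed before your replacement threshold. Round 200 ÷ n up to a whole number and multiply by the enzyme needed per charge, allowing for preparation losses. Size each charge to deliver the same starting rate, so that the costs are comparable.

Do not assume a particular saving. Evidence for 10% is narrow, and its advantage over weaker treatment in actual reuse is unestablished. It also causes clumping, and untreated catalyst can win over short runs. If you can, include intermediate doses and budget on the lowest that prevents elution and maintains activity.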